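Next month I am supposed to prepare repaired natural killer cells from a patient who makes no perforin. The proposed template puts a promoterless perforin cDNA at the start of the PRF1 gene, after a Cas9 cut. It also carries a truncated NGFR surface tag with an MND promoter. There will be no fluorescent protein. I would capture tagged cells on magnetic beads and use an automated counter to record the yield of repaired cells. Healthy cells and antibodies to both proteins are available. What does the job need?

The beads will select for a tag that has its own promoter, while perforin depends on the native one. I know that such signals come apart at SH2D1A in patient T cells: promoterless cDNA followed by EFS-driven GFP makes about half the cells green without restoring SAP protein. I cannot assume the same of PRF1 and MND, but if it applies, I would purify and count cells that still lack perforin.

So staining comes before beads. I will give the patient's cells template with and without Cas9, keeping unedited and healthy controls. After about five days I will stain surface NGFR and intracellular perforin for flow cytometry.

Similar tagging without Cas9 would suggest unintegrated template, and I would remeasure later. Cas9-dependent tagging with little perforin would call for digital PCR on sorted cells, using one primer beyond the homology arm and one within the cDNA. With few correct junctions, I would fix the targeting. With many, I would try what works for SAP, removing the internal promoter and linking the tag through a P2A peptide, then restain.

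I will record bead yield as repair once tag and perforin fractions match, depend on Cas9 and show healthy perforin levels per cell.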